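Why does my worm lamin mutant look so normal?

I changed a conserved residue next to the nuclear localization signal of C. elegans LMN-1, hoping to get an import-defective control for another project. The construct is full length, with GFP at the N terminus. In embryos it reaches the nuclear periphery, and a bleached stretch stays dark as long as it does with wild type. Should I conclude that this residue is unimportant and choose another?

Test your mutant and wild type again with farnesylation blocked before giving up on the residue. Substitute serine for the CaaX cysteine in each, and image all four constructs in the same cell type, at the same stage and similar brightness.

LMN-1 carries a lipid anchor that attaches it to membranes. That attachment could retain a faulty protein at the envelope and also keep your bleached stretch dark, so the second observation doesn't independently back up the first.

The comparison to watch is unanchored mutant versus unanchored wild type. A weaker rim in both is expected. Look for additional cytoplasmic signal or a larger mobile fraction in the mutant, calculated as (plateau − postbleach)/(prebleach − postbleach) within the same compartment. If the difference appears only in that pair, the anchor was probably covering for the mutation.

Even then, cytoplasmic signal could reflect failed retention, so don't label it import-defective yet. Endogenous LMN-1 might also rescue either version. I'm extrapolating from limited fly evidence, and your four constructs will show whether it carries over to this worm mutant.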